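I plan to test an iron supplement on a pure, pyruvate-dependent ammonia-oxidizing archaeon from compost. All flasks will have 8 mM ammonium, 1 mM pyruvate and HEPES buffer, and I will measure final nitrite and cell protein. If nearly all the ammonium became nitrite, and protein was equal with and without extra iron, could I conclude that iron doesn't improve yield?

Best answer: Not safely, because your flasks pair a large energy supply with a small dose of something else the cells need. When both groups exhaust the same necessity, they hit the same ceiling, and a treatment has no room to show its benefit. Stretched mouse muscle in simple buffer behaves somewhat like this. Growth signals rise, but protein synthesis rises detectably only in complete medium, possibly because that is more nourishing.

Your common ceiling could be pyruvate, with nitrite giving false reassurance, so you might discard a useful supplement.

In Nitrososphaera viennensis, pyruvate is consumed scavenging peroxide and should be at least half the molar ammonium. Cells can otherwise plateau while oxidation continues, probably because it runs short. Whether your isolate does this needs checking. Run both iron treatments at 4 mM pyruvate as well, and count cells over time. A shortage should appear as counts flattening under rising nitrite at 1 mM, with further growth at 4 mM.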